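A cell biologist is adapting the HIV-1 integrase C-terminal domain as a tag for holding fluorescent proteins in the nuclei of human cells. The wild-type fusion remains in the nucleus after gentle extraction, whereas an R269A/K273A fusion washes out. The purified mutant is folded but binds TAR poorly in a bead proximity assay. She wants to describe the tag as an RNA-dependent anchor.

Measure INI1/SMARCB1 binding alongside RNA binding before naming the anchor's partner. This nuclear protein uses the same integrase residues, and R269A/K273A, like K264A/K266A, weakens both contacts similarly. Either loss might release a perfectly folded tag.

The comparison follows from how the signal arises. Below saturation, an Alpha reading is approximately S = B + kC, where B is background, C is the amount of complex and k depends on the reagents. Subtracting B and dividing by wild type cancels k:

retained binding = (S_mutant − B)/(S_wild type − B)

Obtain this ratio for GST-tagged domain with biotinylated TAR and with His-SUMO-INI1(183–304). Use about 100 mM NaCl, because high salt preferentially weakens RNA binding. Include W235F, which binds both, and W235E, which loses both.

An RNA-selective change predicts a low TAR ratio and an INI1 ratio near wild type and W235F, within replicate scatter. A shared surface predicts two low ratios and mutual competition on the wild-type domain. Expect the latter, and check the fusions by co-immunoprecipitation. Calling the anchor RNA-dependent then requires independent evidence.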